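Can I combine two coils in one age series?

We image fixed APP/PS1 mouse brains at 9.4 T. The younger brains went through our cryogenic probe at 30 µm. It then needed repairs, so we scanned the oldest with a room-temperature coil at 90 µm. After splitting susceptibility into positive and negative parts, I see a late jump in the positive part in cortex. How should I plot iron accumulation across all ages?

Best answer: People usually resample the finished maps onto one grid, but that leaves the bias introduced during reconstruction. With DECOMPOSE-QSM in this tissue, larger voxels push the paramagnetic mean (PCS) up and the diamagnetic magnitude (|DCS|) down. You cannot assume that cancellation weakens both and makes your jump conservative. The switch to 90 µm could itself resemble iron accumulation.

Go back to the denoised complex data from the cryogenic probe. Retain the central third of k-space along each axis, leaving the field of view unchanged. Then redo unwrapping, background removal, inversion of each echo and decomposition, with the same echo range and physical kernel sizes for every age. Plot only these 90 µm values, using equivalent cortical masks without vessels or artifacts.

The effect has had little testing across setups, so also reconstruct at 45 and 60 µm to see how your own values drift. Once the probe returns, scan a few brains with both coils to check for remaining differences, and stain for ferritin before attributing any surviving jump to iron.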